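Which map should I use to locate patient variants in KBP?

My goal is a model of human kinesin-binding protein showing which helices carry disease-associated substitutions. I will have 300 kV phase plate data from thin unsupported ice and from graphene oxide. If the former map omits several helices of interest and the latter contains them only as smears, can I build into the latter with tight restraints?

First recover the intact particles from your unsupported data: go back to the unfiltered stack, drop the heavily populated partial classes and redo 2D classification with more classes. Around a fifth of KBP particles in such ice are complete, although the overall map lacks about a third of the helices. They provide the viewing directions whose absence smears the graphene oxide map. Restraints cannot supply that information, so you could end up with tidy geometry and misplaced variants.

Retain even tiny classes if they are sharp and as complete as the graphene oxide averages. Make this choice in 2D, since limited evidence suggests that 3D sorting separates the forms less well. Pool the intact particles from both preparations and refine, checking that resolution evens out across directions and your helices remain distinct.

Should numbers fall short, add untilted images from thin unsupported ice. Should views still be absent, accept some signal loss and try a 30–35° tilt. Build your model and place the variants once the combined map is isotropic.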